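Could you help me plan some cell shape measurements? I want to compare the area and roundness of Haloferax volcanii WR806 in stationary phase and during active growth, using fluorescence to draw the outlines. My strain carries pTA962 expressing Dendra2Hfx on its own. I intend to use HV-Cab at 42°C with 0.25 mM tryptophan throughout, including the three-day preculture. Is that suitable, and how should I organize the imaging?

Yes, it is suitable. Those growth conditions are a concern when pTA962 carries a fluorescent fusion of the division protein FtsZ1. Stationary cells then typically contain one bright focus, and foci remain common well into regrowth. Your plasmid makes free Dendra2Hfx, which in practical experience forms no foci on either pTA962 or pUE001. Continuous induction gives you the filled cells that you need for outlining.

1. Grow the preculture for three days at 42°C in your usual supplemented HV-Cab with 0.25 mM tryptophan. Start replicates from separate colonies.
2. Grow plasmid-free WR806 in parallel with the supplements it requires. These cells show how much fluorescence is present without the label.
3. Take the stationary sample directly from each preculture. Dilute another portion into fresh medium with the same tryptophan concentration, and sample it during exponential growth at a consistent optical density.
4. Mount the cells on agarose pads made with a salt solution matching the medium. Avoid pressing the coverslip or letting the pad dry, since either can distort them.
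5. Image the green form of Dendra2Hfx, choosing an exposure that gives clear edges without saturated pixels. Use it for both growth stages, and take a phase contrast image of every field.
6. Subtract background and apply the same segmentation procedure to all images. Check a selection of outlines against phase contrast, and exclude cells that overlap or cross the edge of the frame.
7. Measure area and perimeter, and calculate circularity as 4π × area / perimeter². Summarize each independent culture before comparing the growth stages.

Keep your current plasmid and run the experiment with 0.25 mM tryptophan throughout.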